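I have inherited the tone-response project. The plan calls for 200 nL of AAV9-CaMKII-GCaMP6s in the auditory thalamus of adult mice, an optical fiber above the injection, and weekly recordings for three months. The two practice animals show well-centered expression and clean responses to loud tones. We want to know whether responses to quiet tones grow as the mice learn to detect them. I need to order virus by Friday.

Ordinarily I would pick the sensitive indicator, a habit that fails in dentate granule cells. There, heavy viral expression of GCaMP6s or jGCaMP8s can bring on generalized seizures around weeks six to eight, so I would settle for GCaMP6f. But my injection is in the thalamus, and the granule cells that gate hippocampal excitation will not express it. I have no reason to give up sensitivity to faint responses. I will order GCaMP6s, keep the planned dose, and compare responses across training, checking expression and fiber placement afterward as always.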